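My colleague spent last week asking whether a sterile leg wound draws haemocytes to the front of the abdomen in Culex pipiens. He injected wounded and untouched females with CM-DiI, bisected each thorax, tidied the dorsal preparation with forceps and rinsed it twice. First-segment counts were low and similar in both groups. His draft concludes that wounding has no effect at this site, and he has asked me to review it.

A dorsal mount is the natural first choice, since it works well in the mid-abdomen. Beside the thorax, however, bisecting and tidying break flight muscle fibres, which acquire CM-DiI and obscure adjacent haemocytes. Two rinses are no guarantee against that. His low counts could be concealing a real difference, so the conclusion is premature.

I recommend repeating the experiment with the mosquitoes left whole. He should deliver about 75 µM CM-DiI plus 0.75 mM Hoechst 33342 in PBS by a fine puncture outside the scoring area, then allow 20 minutes at 27°C. Each female is then chilled and held dorsum up, with wings spread and no load on the thorax. He should count promptly through the cuticle within set limits, accepting that deep cells and those under dark patches may be missed.

The size of his original undercount is unknown. He can estimate it by dissecting those same females afterwards, calculating intact minus dissected counts for each, and looking for fibres that have newly lit up.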